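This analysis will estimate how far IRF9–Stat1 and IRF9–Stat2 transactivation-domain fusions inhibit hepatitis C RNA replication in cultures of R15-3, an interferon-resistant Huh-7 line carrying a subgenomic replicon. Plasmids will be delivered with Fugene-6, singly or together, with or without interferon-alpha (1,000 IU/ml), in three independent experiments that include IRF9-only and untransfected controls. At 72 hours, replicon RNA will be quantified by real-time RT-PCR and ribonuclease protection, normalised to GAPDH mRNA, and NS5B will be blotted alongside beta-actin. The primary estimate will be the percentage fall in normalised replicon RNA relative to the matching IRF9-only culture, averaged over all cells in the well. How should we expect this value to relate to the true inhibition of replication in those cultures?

The comparison with IRF9 alone should largely cancel the effects of Fugene, plasmid DNA and added interferon, while GAPDH corrects for RNA input. Neither corrects for the fraction of cells that receive plasmid. Essentially all cells carry the replicon, but transient transfection of Huh-7 derivatives commonly reaches only a portion, roughly 20–50%. The fusions act mainly within the cells expressing them, and the remainder, being interferon-resistant, should keep replicating viral RNA.

Equal transfection efficiency in the control does not remove this dilution. The measured fall is approximately the transfected fraction multiplied by the fall within those cells. With 40% transfected, 90% inhibition would appear as 36%. This matters greatly for potency per expressing cell, but the stated quantity is inhibition in the cultures, averaged over all cells. For that quantity, the untransfected cells belong in the answer, and 36% would be correct.

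A second possibility is that the fusions alter GAPDH or cell growth differently from IRF9 alone. GAPDH would have to halve to turn a true 50% fall into no apparent change, which is unlikely without evident toxicity or a drop in GAPDH per unit of total RNA. Finally, RNA abundance lags behind synthesis, because existing genomes must decay. With a half-life of roughly half a day and at least two days of expression, only about 6% would remain after complete shutdown, so this bias is small.

The percentage fall should therefore be a reasonable estimate of culture-wide inhibition at 72 hours, perhaps slightly low because of residual RNA. It stands as planned, provided it is reported as the whole-well effect of this transfection. Inhibition within expressing cells will be greater, and would be a separate measurement.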